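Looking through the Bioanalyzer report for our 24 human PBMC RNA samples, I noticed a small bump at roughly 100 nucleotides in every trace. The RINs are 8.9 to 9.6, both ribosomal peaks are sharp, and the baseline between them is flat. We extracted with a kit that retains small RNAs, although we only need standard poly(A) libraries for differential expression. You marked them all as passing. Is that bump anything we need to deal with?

No, that bump is expected, and you can go ahead with all 24 samples. It is the normal small RNA fraction, mainly tRNA and 5S rRNA with some 5.8S rRNA. These are roughly 75 to 160 nucleotides long and often merge into one feature on the Bioanalyzer. Your kit retains them, whereas many standard columns discard most RNA below 200 nucleotides, which is why you may not have seen it before.

Degradation would show up as a raised baseline, a shrinking 28S peak and a broad smear of shorter fragments. Your sharp ribosomal peaks, flat baseline and RINs of 8.9 to 9.6 all indicate intact RNA, comfortably above the RIN of 7 or 8 usually requested for poly(A) libraries.

The oligo(dT) beads capture polyadenylated transcripts and let these small RNAs wash away, so an extra cleanup would only cost you material. They do contribute a little to the measured concentration, but a small, consistent bump needs no correction.

For library preparation, use the same fluorometrically measured input for every sample, typically 100 to 500 ng depending on the kit. Prepare all 24 together if possible, or balance the experimental groups across batches. Keep any leftover RNA at minus 80 °C, since your extraction leaves you the option of profiling microRNAs later.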